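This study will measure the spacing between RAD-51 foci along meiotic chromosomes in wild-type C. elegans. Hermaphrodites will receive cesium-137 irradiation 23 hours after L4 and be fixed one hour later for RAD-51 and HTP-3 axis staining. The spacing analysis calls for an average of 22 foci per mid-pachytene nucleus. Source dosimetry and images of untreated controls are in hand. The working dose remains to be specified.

The provisional dose will be 24 Gy, from dose ≈ (22 − 5) / 0.7. The slope of 0.7 foci per Gy reflects direct counts between 10 and 30 Gy. Conventional break yields overstate induced foci about threefold and would suggest roughly 10 Gy, producing only about 12 foci.

Because agreement among laboratories is mixed, the analyst will verify the response at 0, 10, 20, 30 and 45 Gy. Each group will contain at least six gonads drawn from two biological replicates. Nonapoptotic mid-pachytene nuclei will be scored in deconvolved stacks with 0.2 micrometer spacing. Continuous tracks will be converted to counts by dividing their length by mean focus diameter. The working dose will be interpolated from these data and confirmed in a separate cohort. Counts will not be reported as breaks.

Spacing depends on position, and doses of 60 Gy or more redistribute foci toward chromosome centers. We will therefore prefer at most 30 Gy and check that the outer thirds of the axes retain about 80% of foci.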